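A cell biologist would naturally assume that cells which stop binding antithrombin have lost the sugar modification it detects, 3-O-sulfate on heparan sulfate. Yet antithrombin recognises only certain arrangements of that modification. Deleting one enzyme can abolish binding while leaving most of the 3-O-sulfate in place. A selective probe speaks only for the versions of a molecule that it can bind.

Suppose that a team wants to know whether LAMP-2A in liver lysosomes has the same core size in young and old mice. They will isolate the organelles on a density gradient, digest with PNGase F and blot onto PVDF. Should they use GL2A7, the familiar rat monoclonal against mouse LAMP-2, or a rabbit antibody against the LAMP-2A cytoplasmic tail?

Either probe must find a molecule that the experiment has just remodelled, and remodelling can erase the feature it grips. Digestion corresponds to the gene deletion, and the antibody to antithrombin. If binding fails, the team may blame lysosomal proteases for destroying a protein that is sitting on the membrane.

In mouse fibroblast lysates, GL2A7 can yield an empty lane after PNGase F, where a band at 40–50 kDa was expected. Its binding probably depends on glycosylation. Findings vary among laboratories, and for liver this is a suspicion to be tested.

The tail antibody is the better choice, because its target carries no sugars for the enzyme to remove. The team should confirm its isoform specificity, then split one preparation into a digest and an identically incubated portion without enzyme. Probe both with each antibody, and use C54H11 against LAMP-1 to check digestion and transfer. A shifted tail signal where GL2A7 goes blank would confirm lost recognition. Compare ages only with an antibody shown to detect the deglycosylated protein.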